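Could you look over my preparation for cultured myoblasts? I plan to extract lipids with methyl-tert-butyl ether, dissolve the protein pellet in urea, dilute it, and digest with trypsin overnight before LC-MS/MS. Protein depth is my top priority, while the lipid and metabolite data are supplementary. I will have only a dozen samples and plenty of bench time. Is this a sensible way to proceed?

Most people would start with overnight trypsin, and here they would be right. It falls short when cultured-cell protein is aggregated on silica beads by butanol/acetonitrile and digested at room temperature. There, a rapid 60 °C protocol identifies about 25–30% more proteins despite more missed cleavages.

Your protein will be a urea-dissolved pellet from an ether extraction, which digests well overnight. Expect about 10% more proteins than the best bead digest, with more handling and more variable metabolite measurements. Since depth is your priority, go ahead as planned.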